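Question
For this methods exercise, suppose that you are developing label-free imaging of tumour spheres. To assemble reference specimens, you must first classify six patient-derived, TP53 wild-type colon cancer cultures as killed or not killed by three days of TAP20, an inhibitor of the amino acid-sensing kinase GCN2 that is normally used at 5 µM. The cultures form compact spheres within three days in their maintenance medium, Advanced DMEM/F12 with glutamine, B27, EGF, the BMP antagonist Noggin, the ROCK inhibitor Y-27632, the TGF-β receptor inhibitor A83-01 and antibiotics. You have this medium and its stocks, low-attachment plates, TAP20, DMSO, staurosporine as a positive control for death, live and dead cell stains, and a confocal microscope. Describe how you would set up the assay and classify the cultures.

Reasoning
Adding TAP20 straight to the maintenance medium would be simplest, but consider what survival would then mean. GCN2 responds to amino acid shortage, so rich medium might leave it dispensable. That is possible, although compact spheres develop internal nutrient gradients, and deliberate starvation would change the question and could kill the controls. Poor penetration seems a lesser concern for a small molecule over three days. Spontaneous core death can be measured in size-matched DMSO spheres.

The supplements are harder to dismiss. As a matter of general culture knowledge, Y-27632 is included to suppress cell death, while A83-01 and Noggin block pathways that can promote arrest and apoptosis in colon epithelium. TGF-β signalling can also cooperate with p53, which these cultures retain. Sensitive cultures could therefore look resistant, and staurosporine would not expose the problem because it can overwhelm such protection. ROCK inhibition also suppresses apoptotic blebbing, which could distort the appearance your label-free method must recognise. Masking of TAP20 killing is a risk I cannot confirm, and results on how GCN2 inhibition affects survival differ between labs, but these additives should be less necessary once spheres have formed.

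I would therefore seed equal cell numbers, form spheres for three days in complete medium, then wash them into medium made without Y-27632, A83-01 and Noggin. Treat replicate wells with 5 µM TAP20 or matched DMSO for 72 hours without refeeding, with staurosporine as the death control. Keep a TAP20 and DMSO pair in complete medium alongside, which shows whether withdrawal itself harms a culture and supplies a fallback if it does.

Take label-free images first, then stain and collect confocal stacks to a consistent depth, including shed cells. Score the dead fraction, since smaller spheres may merely have stopped growing.

Call a culture killed if its dead fraction exceeds DMSO by a preset margin, say twenty percentage points, in three independent runs. Call it not killed if it misses that margin while staurosporine works. With moderate confidence that the medium matters, I would base the classification on the inhibitor-free condition wherever its controls stay healthy.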